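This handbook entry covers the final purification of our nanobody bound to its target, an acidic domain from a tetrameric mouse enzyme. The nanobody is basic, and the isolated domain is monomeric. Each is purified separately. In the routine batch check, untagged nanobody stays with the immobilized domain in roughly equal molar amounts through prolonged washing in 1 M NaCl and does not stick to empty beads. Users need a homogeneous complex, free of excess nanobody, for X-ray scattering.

Use ordinary gel filtration buffer for this pair. Nearly salt-free conditions, around 5 mM NaCl, are meant for weak, charge-driven contacts that salt screens and a column then separates, often after one partner has been removed from a multivalent assembly. Our proteins have opposite charges, but their one-to-one complex withstands long washes in 1 M NaCl, so 150 mM poses no such threat.

1. Equilibrate the column with two column volumes of 20 mM HEPES, 150 mM NaCl, pH 7.2. This much salt limits adsorption of the basic nanobody and discourages nonspecific association, which would distort the scattering.

2. Measure both stock concentrations and mix in about a twofold molar excess of nanobody. The excess saturates the target, and the smaller partner is the easier one to separate from the complex. Prior dialysis is unnecessary because salt carried over from the stocks will not disrupt binding.

3. Incubate on ice for at least five minutes, inspect for cloudiness and centrifuge. Particles can block the column, and heavy precipitation means that the batch needs attention before you continue.

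4. Inject no more than about 2% of the column volume, because small loads preserve resolution. For each new batch, also run the two proteins individually to establish where they elute.

5. Analyze the fractions by SDS-PAGE. Look for both bands in a peak that emerges earlier than either protein alone, since absorbance by itself cannot tell you what a peak contains.

6. Pool the center of that peak and leave out any leading shoulder. Even a little aggregate contributes disproportionately to scattering.

7. Save some running buffer from the same run, because background subtraction requires a closely matched blank. If you concentrate the pool, centrifuge it again and remeasure its concentration before taking it to the instrument.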